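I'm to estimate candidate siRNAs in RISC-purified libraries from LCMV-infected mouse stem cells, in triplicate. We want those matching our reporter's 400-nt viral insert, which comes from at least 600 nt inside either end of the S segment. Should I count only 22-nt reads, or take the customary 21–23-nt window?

Either choice lets length stand for identity, which overcounts if another species shares that length and enters the tally. LCMV has one: abundant, apparently largely Dicer-independent 5′-end fragments with a non-templated G, which survive RISC purification and stray from 20 nt into the window. For a whole-genome count, I'd find them by soft clipping and list them separately, keeping the termini for their likely siRNAs.

But those fragments begin at segment ends, and a 21-nt read cannot reach 600 nt inward. None can enter my count, so narrowing the window against them would only sacrifice candidates. I'll take the usual 21–23-nt reads on both strands of that stretch and normalise to host miRNAs.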